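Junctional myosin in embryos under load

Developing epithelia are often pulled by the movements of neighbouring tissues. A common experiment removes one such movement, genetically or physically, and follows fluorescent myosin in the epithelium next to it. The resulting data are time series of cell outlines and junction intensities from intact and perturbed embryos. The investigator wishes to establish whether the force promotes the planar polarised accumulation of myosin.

A quick comparison along the body axes can report recruitment where junctions have merely turned. Pulling rotates junctions towards the force, and bringing enriched junctions from 30° off axis into line doubles a projected score at constant polarity strength.

Strength must therefore be measured independently of direction. In synchronised movies with matched labelling and imaging, fit each cell's junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the angle from the anteroposterior axis. Calculate A = √(a² + b²) cell by cell, and only then average. Reversing this order makes poorly aligned tissue appear weakly polarised.

Compare A and dA/dt, treating embryos as replicates. Shuffling intensities within cells reveals how much amplitude noise contributes. Next, compare the absolute deviation from the dorsoventral axis, |δ| = |½·atan2(−b, −a)|. A difference present in A·cos2δ but missing from A indicates alignment.

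Published conclusions vary, and small mechanical effects remain possible. Give confidence intervals, and test your own tissue by asking whether stretching junctions gain density faster than unstretched ones of the same age.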